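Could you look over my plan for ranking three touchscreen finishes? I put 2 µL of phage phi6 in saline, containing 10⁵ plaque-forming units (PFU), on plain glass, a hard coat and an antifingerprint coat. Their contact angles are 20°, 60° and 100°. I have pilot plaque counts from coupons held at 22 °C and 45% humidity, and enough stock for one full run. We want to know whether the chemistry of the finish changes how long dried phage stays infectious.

Match PFU per wetted area before you rank anything. Your drops cover about 12, 5 and 2.5 mm², so the antifingerprint coat starts with nearly five times the density on glass. Denser deposits stay detectable longer, which could make that coat look protective through beading alone.

1. Confirm the footprints with scaled photographs. Divide dose by footprint, never by coupon area.
2. Pick one density several logs above detection, such as 10⁴ PFU/mm².
3. Spread the same dose and volume over equal marked areas, checking that the liquid neither retracts nor escapes.
4. If it will not stay put, load your 2 µL drops with 1.2 × 10⁵, 5 × 10⁴ and 2.5 × 10⁴ PFU, respectively. Report the unequal doses and drying times.
5. Include a tenfold lower density on every finish.
6. Sample until plaques disappear, and estimate when each curve crosses a common detection limit, with confidence intervals.

Finally, plot log survival time against log density. One shared curve points to density, while gaps at matched density suggest that the finishes differ in other ways.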